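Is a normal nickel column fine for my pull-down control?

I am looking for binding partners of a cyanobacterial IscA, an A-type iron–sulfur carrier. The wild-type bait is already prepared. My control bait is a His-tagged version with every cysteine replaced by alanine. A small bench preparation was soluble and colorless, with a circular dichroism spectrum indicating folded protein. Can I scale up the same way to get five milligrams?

Yes, go ahead. Comparing aerobic and anaerobic preparations pays off when you need to preserve a cluster, because air can rearrange it, while a glovebox can leave certain carriers, such as mouse ISCA1, precipitated. Not every lab sees this, so test it whenever you make a new cluster-bearing bait.

With all its cysteines replaced, your control lacks the ligands that hold the cluster. It should be colorless, and it has no cluster for oxygen to change. Scale up your working bench method and check for aggregation by gel filtration as you normally would.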